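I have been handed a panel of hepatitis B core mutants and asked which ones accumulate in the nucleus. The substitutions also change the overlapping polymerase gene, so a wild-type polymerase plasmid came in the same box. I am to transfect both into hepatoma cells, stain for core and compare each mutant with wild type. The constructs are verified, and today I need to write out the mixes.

My instinct is to use equal masses so that every cell gets polymerase. But polymerase supplied in trans tends to hold core in the cytoplasm, which could weaken the very phenotype I am seeking.

I will keep polymerase below one-fifth of the core plasmid mass, which means below one-sixth of the total. For 2,000 ng, I will start with 250 ng polymerase and 1,750 ng core for every construct. That limit rests on experience with one construct in Huh7 cells, so I should check it. Using a nuclear mutant at fixed core dose, I will try 0, 60, 125 and 250 ng polymerase, topped up with empty vector, and go lower if nuclear staining declines with dose.

Wild type can itself be nuclear early or at low expression, so I need my own baseline across several doses and times. Comparisons will share dose, timing and antibody, with a Western blot to check comparable expression. I will score about 500 positive cells per coded sample in three experiments, and call no mutant cytoplasmic until it stays so without added polymerase.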